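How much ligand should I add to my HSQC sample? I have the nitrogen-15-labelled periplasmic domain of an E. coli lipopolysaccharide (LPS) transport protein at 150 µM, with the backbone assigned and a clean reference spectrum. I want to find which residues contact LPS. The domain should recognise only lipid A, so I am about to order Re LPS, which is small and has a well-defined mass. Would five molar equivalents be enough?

Peaks move because each protein molecule spends part of its time bound, and that fraction depends on the ligand it can reach. Rough LPS such as Re disperses poorly, so five equivalents may supply very little. A real binder can look inactive, even with detergent.

Order smooth LPS instead, free of protein, nucleic acid and capsule. It also carries lipid A, and its O-antigen helps it disperse without having to touch your domain.

Add about 0.1 mg/mL in matched, detergent-free buffer. Before every further addition, divide each peak's intensity by its reference value. Some proteins lose signals across whole domains at 0.2–0.5 mg/mL, probably by binding micelles, and that cannot locate a site. If intensities hold, continue to about 0.8 mg/mL, or towards 2 mg/mL if movement is weak.

Calculate √(ΔδH² + (0.14ΔδN)²), flag values above twice the standard deviation, and look for a cluster on the structure. Expect small shifts without saturation, and don't fit a Kd. This advice rests on one transport system and one laboratory-purified serotype, so try any commercial batch on a single sample first.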